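A sensor engineer would naturally assume that a DNA probe giving no signal has failed to bind its target. But some probes bind silently at one temperature and signal well at another, probably because temperature alters how much refolding is left to do.

Now take brain cells that map space. Their joint activity forms a torus, like an inner tube. Analyse the busiest instants and real recordings beat simple simulations. Sample randomly and the simulations gain the advantage. In both fields, one test setting can hide real ability.

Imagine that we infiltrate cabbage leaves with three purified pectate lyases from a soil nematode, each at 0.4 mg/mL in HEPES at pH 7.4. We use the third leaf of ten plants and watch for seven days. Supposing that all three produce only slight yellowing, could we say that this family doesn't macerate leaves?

Notice that we have given different candidates just one setting, and anything far from its working range will look inert. Our enzymes are the probes or datasets, and pH is the temperature or sampling rule. We might dismiss a family containing both acid-loving and alkali-loving macerators.

So we couldn't say that. A lyase that barely yellows leaves near neutrality can macerate them within hours at its preferred pH. Measure each one's activity curve first, from pH 3.8 to 10. Dialyze each into buffer at its peak, check that it's still active, and infiltrate with equal calcium. Then count only softening beyond that of an adjacent patch given the matching dialysate.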